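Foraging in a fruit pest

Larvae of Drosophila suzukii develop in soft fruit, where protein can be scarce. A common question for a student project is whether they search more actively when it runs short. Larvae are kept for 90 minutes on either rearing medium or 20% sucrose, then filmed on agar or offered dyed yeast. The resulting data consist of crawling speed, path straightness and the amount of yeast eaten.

Comparing these two groups confounds protein loss with water loss. Molarity is grams per liter divided by molar mass, so the solution is 200/342, or 0.58 M, strong enough to pull water from a larva. In D. melanogaster, this exposure roughly doubles drinking, and water alone restores ordinary crawling. Greater yeast consumption therefore cannot establish the reason for greater speed.

The decisive step is to return water while still withholding protein. Place sucrose-treated larvae on plain water for 15 minutes, then film them alongside fed larvae and larvae that remained on sucrose. Recovery implicates water balance, and any difference left over may be nutritional. Test yeast intake after the same treatment, because it may have a different cause. Keep all rinses short and equal, or washing may itself erase the effect.

Four further steps support the interpretation.

1. Starve a group on water-soaked paper for the same period. Expect these larvae also to move faster and straighter, although they are not thirsty, and to recover after 15 minutes of refeeding. Tracks alone do not reveal which need is acting.
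2. Measure both drinking and yeast feeding in every group. Both deprivations should raise yeast intake, but only sucrose should raise drinking. Standard food is a poor substitute for yeast because sugar-fed larvae lose interest in sugar.
3. Add 20% sucrose to complete medium. Normal yeast intake here ties the appetite to missing protein.
4. Try sucralose at similar osmolarity. Faster crawling is only supporting evidence, since this treatment also starves the animals.

Keep exposures well below five hours, beyond which deaths begin in D. melanogaster. These expectations come from that species, so confirm both the drinking and the recovery in D. suzukii. Even then, dehydration is inferred, and contributions from raised hemolymph glucose or hunger remain possible. Without the controls, report yeast appetite separately and state that the design cannot distinguish thirst from protein hunger as the cause of faster movement.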